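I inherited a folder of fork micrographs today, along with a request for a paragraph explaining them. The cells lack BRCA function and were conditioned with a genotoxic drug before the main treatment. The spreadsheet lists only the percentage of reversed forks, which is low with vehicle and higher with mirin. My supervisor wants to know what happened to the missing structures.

My first impulse is to write that MRE11 destroyed them. But would the spreadsheet look different if they had hardly formed? Conditioning can boost PRIMPOL repriming, and mirin makes the gaps from that pathway less evident. If it also nudges those forks into reversing, I get the same two columns. It might merely stop gaps from widening, so I cannot assume that either. Today's paragraph can say only that reversal is sensitive to mirin.

To go further, I need to see whether nascent DNA is actually lost. I will request fibers with matching treatments, including unconditioned, challenged cells to show that we can detect shortening and block it with mirin.

I also need a count where reversed forks survive without an inhibitor. That means BRCA-proficient partners, challenged with and without conditioning. Meanwhile, I can rescore the images for daughter-arm gaps away from the junction.

Shortening that mirin prevents in conditioned cells would vindicate my first impulse. Full-length tracts, more gaps and fewer reversals in the partners would point to rare formation, although slight resection could still escape me.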